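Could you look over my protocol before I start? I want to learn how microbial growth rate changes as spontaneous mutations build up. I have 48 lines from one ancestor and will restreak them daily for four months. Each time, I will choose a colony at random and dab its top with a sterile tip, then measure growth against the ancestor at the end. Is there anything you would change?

Suspend the whole of each randomly chosen colony and streak from that mixture. At the same age each day, collect it out to the rim, vortex it in 1 mL of sterile phosphate-buffered saline until free of clumps, and promptly plate enough to give isolated colonies.

Dabbing the top keeps sampling the starved center, which tends to produce slower, more stress-resistant lines and would overstate your growth decline. Dabbing the margin would understate it. Mixing gives every living cell the same chance of continuing the line.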